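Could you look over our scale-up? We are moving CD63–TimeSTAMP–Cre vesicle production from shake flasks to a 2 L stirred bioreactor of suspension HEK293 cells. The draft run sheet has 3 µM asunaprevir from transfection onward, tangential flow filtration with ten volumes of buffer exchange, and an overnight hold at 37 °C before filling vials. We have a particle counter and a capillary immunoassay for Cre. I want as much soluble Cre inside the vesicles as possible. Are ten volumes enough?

Your run sheet leaves all the cutting until after harvest, when this NS3 linker releases almost nothing. Vesicles formed under asunaprevir stay nearly uncleaved through washing and days of warming. Trapped drug is an unproven explanation, and even drug-free vesicles stop gaining free Cre, so I would not count on extra buffer exchange.

Run the reactor without asunaprevir. Cleavage appears slow enough for CD63 to carry some Cre into vesicles first. Harvest about 48 hours after transfection, filter, and freeze without the overnight hold.

Before committing two litres, check this in flasks, since the supporting evidence is limited to a few blots. Include a 3 µM drug culture as an uncleaved reference and unanchored Cre as a loading control. Assay lysates and equal particle numbers, and choose by free Cre per particle. Confirm that the Cre resists added protease unless detergent is present.

If the free Cre peak is too small, change production for the next run. A Synechocystis DnaB mini-intein linker carrying C1A and S155D is likely to give more.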